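A control that moves the measurement in the same direction as the treatment conceals part of the treatment's effect. In light-driven disinfection, for example, uncoated rough plastic removes bacteria from water, probably because they stick to it. Plastic bearing a fluorinated photosensitizer removes few in the dark, so deducting the uncoated loss understates killing. What matters generally is that making the control gave it an activity of its own.

**Worked case**

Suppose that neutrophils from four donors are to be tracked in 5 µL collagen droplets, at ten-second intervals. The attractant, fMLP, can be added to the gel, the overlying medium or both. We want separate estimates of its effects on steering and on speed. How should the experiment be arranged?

The obvious reference, with equal fMLP in both compartments, is as much an intervention as the bare plastic, and its activity would likewise be deducted. Its cells can drift outward, possibly because adsorption to collagen lowers free attractant inside. Steering would be underestimated. The plastic is corrected with its own dark baseline, but here the unwanted activity probably comes from the stimulus itself, which the baseline must therefore omit.

Do not assume that equal additions abolish the gradient. Prepare gradient (medium only), baseline (neither), uniform (both) and reversed (gel only) droplets for each donor. Estimate steering as gradient minus baseline outward velocity, and check that reversed droplets give negative values. Estimate the speed effect as uniform minus baseline speed, and list uniform drift separately.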